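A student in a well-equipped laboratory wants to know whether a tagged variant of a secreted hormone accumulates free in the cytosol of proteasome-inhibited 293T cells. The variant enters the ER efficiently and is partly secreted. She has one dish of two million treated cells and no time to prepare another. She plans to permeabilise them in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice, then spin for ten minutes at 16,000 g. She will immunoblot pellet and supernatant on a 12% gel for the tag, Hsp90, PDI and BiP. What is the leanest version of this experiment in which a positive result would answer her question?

A positive result would be tag in the supernatant alongside Hsp90, with PDI and BiP left in the pellet. That shows that the plasma membrane opened and the ER held. But the hormone and those ER markers have different histories: PDI and BiP are largely retained, while some hormone travels on through the Golgi and transport vesicles to the medium. Hormone from any of those later locations could look cytosolic with every planned control behaving perfectly.

The medium is removed by the usual wash before permeabilisation. Small vesicles are harder to dismiss, because some can escape permeabilised cells and remain suspended at 16,000 g. Spinning that supernatant at 100,000 g removes them, along with large aggregates, and costs no extra cells. Protease sensitivity would also test enclosure, but it would divide her sample and would not distinguish free protein from protein stuck to the outside of a membrane.

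No spin removes hormone that has already leaked. Digitonin acts on cholesterol, and late secretory membranes contain more of it than the ER does, so an intact ER cannot vouch for them. Brief, cold treatment at 0.01% limits this risk, but a soluble Golgi luminal protein such as Cab45 would test it on the same blot. It can replace BiP, since PDI already reports ER leakage.

An untreated dish would be needed to show that inhibition caused the pool, but she is asking whether it is present in treated cells. Two million cells should be ample for that blot.

Permeabilise the washed cells and spin as planned, then respin the supernatant at 100,000 g for an hour at 4°C. Blot equal cell equivalents of the final supernatant and combined pellets for tag, Hsp90, PDI and Cab45. Clear soluble tag with Hsp90, in a proportion well above any leakage of PDI or Cab45, would make me reasonably confident that the variant is free in the cytosol.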